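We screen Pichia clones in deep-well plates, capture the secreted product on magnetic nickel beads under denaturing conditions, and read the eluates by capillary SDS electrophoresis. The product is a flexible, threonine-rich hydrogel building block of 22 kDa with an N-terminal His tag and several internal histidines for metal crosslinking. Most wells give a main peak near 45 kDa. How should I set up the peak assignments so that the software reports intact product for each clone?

Most people would label the slowest major peak as intact, since it bound nickel and is more than large enough. Neither observation establishes that. O-mannosylation slows proteins in SDS capillaries as it does in slab gels, and can more than hide the length lost to proteases. A fragment can also reach the eluate without its tag, even in denaturant. Identify the peak in a few clones before automating anything.

1. Map lysines and arginines, where yapsins may cut, along with Ser/Thr-rich regions and histidine clusters. If one cut can separate the tag from both features, suspect a tagless glycosylated fragment.

2. Run the eluates on a slab gel and match bands to peaks by pattern and abundance, since apparent masses may differ. Compare anti-His and anti-target blots, ideally including a C-terminally tagged construct. A band showing only the C-terminal tag suggests N-terminal loss. Stain for small pieces, which blots can miss.

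3. Obtain Edman sequences for all major bands, including the highest, and allow for mixed starts. This is the most informative step. The polypeptide weighs at most about 110 Da times the number of residues from its start to the construct's end. Peptide mass spectrometry with a nonspecific cleavage search confirms identity, but can miss glycopeptides and pick up leader peptides from minor species.

4. Use periodic acid–Schiff staining and broad-specificity α-mannosidase, with an enzyme-only control. Without N-glycosylation sites, staining and a downshift support O-mannosylation. PNGase F leaves these sugars attached. Do not read length from the digest, which may be incomplete or proteolyzed.

5. Repeat the capture with protease inhibitors. An unchanged profile points to cleavage before purification. Resequence if you change to a protease knockout, since another enzyme may cut nearby.

Your assignment should explain the starts, both blots, bead binding and the small pieces. Binding through internal histidines is an inference, which you could test by mutating them. Until both ends are confirmed, have the software report "45 kDa apparent, possibly truncated."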